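A silk spectroscopist would naturally assume that a helix band looking the same along and across a fiber means randomly oriented helices. Aligned helices can give that result too, probably because two types contribute opposite signals at one frequency.

Similarly, a DNA repeat almost equally abundant in males and females seems useless for marking sex chromosomes. It may nevertheless form a prominent block on one, outweighed by copies on ordinary chromosomes. Both measurements lose a distinctive component by merging it with others.

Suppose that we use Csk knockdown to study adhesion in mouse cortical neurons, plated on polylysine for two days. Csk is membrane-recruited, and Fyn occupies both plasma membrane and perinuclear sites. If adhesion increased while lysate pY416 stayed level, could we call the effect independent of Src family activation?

Perinuclear kinase probably swamps the membrane signal, as the extra repeat copies do, with no need for silk's cancellation. We could wrongly exclude the kinases, because Csk loss can activate them locally while barely affecting the lysate. Test that first:

1. Biotinylate intact knockdown and scrambled cultures with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, then quench with glycine.
2. Lyse in 1% Triton X-100 with phosphatase inhibitors. Omit SDS so that kinases remain with surface proteins.
3. Set aside input and capture the rest on streptavidin.
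4. Blot both for pY416, and compare pull-down-to-input ratios within each pair.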